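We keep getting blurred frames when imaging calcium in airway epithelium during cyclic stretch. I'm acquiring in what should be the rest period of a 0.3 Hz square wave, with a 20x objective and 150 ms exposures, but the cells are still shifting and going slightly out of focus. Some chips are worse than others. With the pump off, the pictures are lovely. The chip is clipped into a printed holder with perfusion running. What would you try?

The chip is probably still relaxing, since your rest lasts only about 1.7 seconds. Trigger in its last 300 ms and cut exposure to 30 to 50 ms, using binning to recover signal.

Then film with stretch and perfusion running separately. Motion that decays after venting calls for shorter, wider vacuum tubing, cleared of condensate, and a faster vent. Motion with perfusion alone means pulsation is bowing the membrane, so add a damper or use gravity feed. If the channel walls and chip edges move together, clamp the chip to a rigid plate and tape the tubing to the stage.

Test your worst chip first. If it still won't settle, pause stretch briefly for imaging or use a 10x objective for more depth of field.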